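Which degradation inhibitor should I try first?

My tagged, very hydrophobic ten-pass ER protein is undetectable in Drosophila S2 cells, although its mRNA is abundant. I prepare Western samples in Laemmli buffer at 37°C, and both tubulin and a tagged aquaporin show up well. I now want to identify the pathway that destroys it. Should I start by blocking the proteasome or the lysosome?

A very hydrophobic protein can be present yet give no band after warming to just 37°C, even when other membrane proteins blot well. You have not yet shown degradation. Before using inhibitors, treat a fresh pellet with DNase I, mix with an equal volume of room-temperature 2× Laemmli buffer, and divide it. Leave half unwarmed and half at 37°C for about 45 minutes, then compare equal loads against untagged cells on a long exposure. This effect is thinly documented, but a specific band only in the unwarmed lane would implicate sample preparation.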